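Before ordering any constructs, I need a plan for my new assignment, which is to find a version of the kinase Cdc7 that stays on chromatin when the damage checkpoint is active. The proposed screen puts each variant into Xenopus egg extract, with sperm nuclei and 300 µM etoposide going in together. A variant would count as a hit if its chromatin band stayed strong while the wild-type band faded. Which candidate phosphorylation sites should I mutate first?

I can't rank sites until I know that checkpoint kinases cause the fading. In frog egg extract, this treatment leaves nuclei small and reduces chromatin Cdc7 even with the checkpoint inhibited. I could spend months mutating sites to escape a signal that isn't responsible.

Not every lab gets the same result, so I'll begin with ordinary Cdc7 in our extract. I need sperm at 10 ng DNA/µl, held at 23 °C, with drug or vehicle given at minute 0 or minute 30. Each tube gets a twin containing 5 mM caffeine to suppress the checkpoint. I'll take matched samples for chromatin Cdc7, its target Mcm4 and a checkpoint marker, then measure nuclei at minute 90.

If only the early dose causes stunting or caffeine-resistant loss, I'll dose at minute 30, so long as the marker still rises. If neither does, the proposed timing stays. Defects at both times, or a silent marker after late dosing, would send me to test aphidicolin similarly. I'll order mutants only once I have a Cdc7 loss that caffeine reverses.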